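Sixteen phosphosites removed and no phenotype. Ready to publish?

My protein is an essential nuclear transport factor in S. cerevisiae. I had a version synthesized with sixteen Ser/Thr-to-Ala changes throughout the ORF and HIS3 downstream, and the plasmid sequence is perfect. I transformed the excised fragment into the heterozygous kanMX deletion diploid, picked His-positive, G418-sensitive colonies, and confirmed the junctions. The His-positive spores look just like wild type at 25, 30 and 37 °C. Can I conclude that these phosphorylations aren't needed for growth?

Best answer: Not until you know that those spores have all sixteen changes. Although the chromosome you targeted had no ORF, its partner did, and recombination or repair with that copy can remove substitutions while HIS3 integrates properly. All your checks would still pass. How often this happens isn't well established.

PCR the whole gene from spore genomic DNA, taking several independent transformants, and sequence it end to end. Watch the 5′ sites, which lie farthest from your marker, and look for overlapping peaks suggesting a second, wild-type copy. Also check for four-spore viability with 2:2 segregation. If His-positive spores often die, sequence the diploid's integrated allele, since your survivors could be escapees.

Should sites keep coming back, clone the 16A allele with its promoter into a CEN vector, transform the heterozygote and dissect. Reverify the allele in spores with both deletion and plasmid, then compare them with a wild-type CEN control. Reversion alone doesn't mean those sites are important.

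If verified cells grow normally, your conclusion holds for those sites at those temperatures.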